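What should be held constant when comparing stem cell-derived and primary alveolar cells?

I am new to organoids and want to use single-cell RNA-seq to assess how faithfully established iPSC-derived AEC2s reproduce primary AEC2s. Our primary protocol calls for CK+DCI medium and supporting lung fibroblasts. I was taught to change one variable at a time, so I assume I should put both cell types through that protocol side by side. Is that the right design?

Best answer: Grow the iPSC-derived cells without fibroblasts, keep fibroblasts with the primary cells, and hold medium, confluence and capture day constant. In practice, start primary organoids around three weeks before sequencing and the faster-growing iAEC2s around one week before, refining those intervals from your own growth rates.

Your rule runs into trouble because the feeders change the very identity you want to assess. Primary cells depend on them in CK+DCI, whereas iAEC2s exposed to MRC5 fibroblasts lose SFTPC within a week, and some adopt a KRT17-positive transitional state. They end up looking less like primary cells than they otherwise would. Leaving them for the full primary schedule encourages more drift.

Include uncultured cells from the same donors too, since primary organoids lose some maturity. When writing up, acknowledge that origin is confounded with feeders and time in culture.

We know little about how widely this holds across iPSC lines, fibroblasts and media. A seven-day pilot with and without your feeders, read out by SFTPC and KRT17, will show how your system behaves.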